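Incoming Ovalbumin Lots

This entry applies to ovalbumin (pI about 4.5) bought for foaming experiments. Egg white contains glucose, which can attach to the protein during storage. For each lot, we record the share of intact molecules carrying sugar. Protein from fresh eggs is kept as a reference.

1. Remove free glucose by size exclusion, since it competes for binding.
2. Load a boronate column in 100 mM ammonium acetate, pH 8.6. The usual 250 mM, or magnesium, can retain unglycated protein and inflate results.
3. Minimize reference binding by reducing salt, stopping before repeatability suffers.
4. Add 400 mM sorbitol to elute, as less may strand protein.
5. Report bound over total blank-corrected 280 nm area for lot and reference.
6. Check both fractions by intact mass, because these settings are borrowed from another protein.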